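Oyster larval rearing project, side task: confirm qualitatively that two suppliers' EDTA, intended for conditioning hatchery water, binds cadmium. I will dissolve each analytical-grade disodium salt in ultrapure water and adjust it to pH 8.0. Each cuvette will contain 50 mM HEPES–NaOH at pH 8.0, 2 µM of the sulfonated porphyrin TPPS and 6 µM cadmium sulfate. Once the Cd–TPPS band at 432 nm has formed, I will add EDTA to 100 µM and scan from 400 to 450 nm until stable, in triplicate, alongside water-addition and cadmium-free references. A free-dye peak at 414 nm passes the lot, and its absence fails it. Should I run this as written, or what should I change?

We are asking EDTA to take a metal away from a porphyrin, so our first concern is whether the metal can leave at all. With copper or nickel, perfectly good EDTA would appear to fail because the complex is kinetically inert. Cadmium, though, is too large for the cavity, sits above the ring plane and exchanges readily. As it dissociates, EDTA can capture it, and scanning until the spectrum is stable allows for any lag.

Then we should check that the competition goes the right way. At pH 8.0, EDTA's conditional binding constant for cadmium is around ten to the fourteenth, many orders of magnitude above the porphyrin's, and we have about seventeen times as much EDTA as metal. HEPES barely binds cadmium, and ultrapure water brings none of seawater's calcium or magnesium. Some dye may remain free before the addition, but active EDTA would still give an obvious conversion of the 432 nm band to 414 nm beside the water control.

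Could we free the dye without chelating anything? Acidification would do it, and disodium EDTA is mildly acidic, but we are adding pH-adjusted stocks to 50 mM buffer. That also excludes the protonated porphyrin, which absorbs near 434 nm and could be mistaken for persistent complex. Dilution or light-driven loss would appear in the water control. Stray zinc could trap some dye, but analytical-grade reagents should supply far too little, and the cadmium-free reference would reveal the shifted band. Finally, 2 µM dye gives an absorbance near one in a standard cuvette, with the peaks comfortably resolved at 18 nm apart.

We should run it as written. We can be confident that return of the 414 nm peak, read against the planned references, shows that a lot binds cadmium.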